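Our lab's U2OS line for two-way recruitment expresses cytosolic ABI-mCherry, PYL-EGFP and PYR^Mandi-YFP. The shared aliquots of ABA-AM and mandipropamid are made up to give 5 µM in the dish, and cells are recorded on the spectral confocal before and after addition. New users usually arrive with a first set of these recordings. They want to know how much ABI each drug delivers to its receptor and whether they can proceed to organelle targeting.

Both receptors in this line come from the abscisic acid receptor family, and they share ABI as a partner. Although PYR^Mandi is described as insensitive to the hormone, expect 5 µM ABA-AM to activate it weakly. Mandipropamid should leave PYL unbound. Steps 1 and 2 therefore matter most.

1. Record both receptor–ABI pairs under each drug at 5 µM. Strong PYL binding does not prove selectivity, because PYL cannot compete the unwanted interaction away.
2. Titrate ABA-AM down and include 200 nM. The cross-talk depends on dose and should be below 10% there, while the intended complex still forms in roughly ten minutes.
3. Use raster spectral image correlation spectroscopy, which resolves all pairs in one cell. Accept cells whose three intensities differ by no more than threefold, since lopsided expression distorts comparisons.
4. Calculate R = max(Gij/Gi, Gij/Gj) from the cross-correlation amplitude Gij and the autocorrelation amplitudes Gi and Gj. The larger ratio reflects binding of the scarcer partner.
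5. Fit a diffusion model to each cross-correlation, so that a faint interaction is not discarded as background. Keep signals with meaningful parameters, and enter zero where noise prevents a meaningful fit.
6. Calculate efficiency as (R − Runlinked)/(Rtandem − Runlinked). Measure the unlinked fluorophores and tandem fusions that day, because they define the instrument's current floor and ceiling.
7. Adopt a dose with acceptable leak and enough intended binding. Equal concentrations do not give equal recruitment: at 500 nM, expect ABA-AM to be about half as effective as mandipropamid.
8. Tether the receptors to different organelles and measure ABI overlap with each before and after treatment, to confirm that selectivity carries over. For a switch, give 200 nM ABA-AM, then 20 µM of the antagonist PANMe to free ABI, then 200 nM mandipropamid.

The supporting evidence is modest and comes from COS-7 cells, so let your U2OS titration decide.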